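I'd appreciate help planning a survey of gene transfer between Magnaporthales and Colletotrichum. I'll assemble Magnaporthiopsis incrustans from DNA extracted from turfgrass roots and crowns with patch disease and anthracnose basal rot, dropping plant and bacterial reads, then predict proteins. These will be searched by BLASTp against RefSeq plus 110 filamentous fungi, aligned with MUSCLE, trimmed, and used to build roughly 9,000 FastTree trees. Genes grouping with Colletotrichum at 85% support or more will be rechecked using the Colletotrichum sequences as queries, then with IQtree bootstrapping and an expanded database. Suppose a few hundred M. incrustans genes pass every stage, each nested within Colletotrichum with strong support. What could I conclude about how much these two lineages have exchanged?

An assembly contains whatever DNA survives filtering, and a gene tree shows a sequence's relatives without showing which organism carried it. Anthracnose basal rot is caused by Colletotrichum cereale, so your tissue will contain Colletotrichum DNA, and removing plant and bacterial reads leaves it in. Its genes will be labelled M. incrustans and nest within Colletotrichum with strong support. Reciprocal searches, bootstrapping and a larger database will all confirm that placement, because they really are Colletotrichum genes.

You could therefore conclude nothing about the amount of exchange. Contamination is the likeliest source of those few hundred genes, and any real transfers would be hidden among them.

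Isolate M. incrustans, purify it by hyphal tipping and sequence that culture. Count candidates only if they occur there, at normal genomic coverage, with long reads joining them to native flanking genes. If you already have the mixed assembly, near identity to C. cereale and location on wholly Colletotrichum-like contigs will expose many contaminants.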